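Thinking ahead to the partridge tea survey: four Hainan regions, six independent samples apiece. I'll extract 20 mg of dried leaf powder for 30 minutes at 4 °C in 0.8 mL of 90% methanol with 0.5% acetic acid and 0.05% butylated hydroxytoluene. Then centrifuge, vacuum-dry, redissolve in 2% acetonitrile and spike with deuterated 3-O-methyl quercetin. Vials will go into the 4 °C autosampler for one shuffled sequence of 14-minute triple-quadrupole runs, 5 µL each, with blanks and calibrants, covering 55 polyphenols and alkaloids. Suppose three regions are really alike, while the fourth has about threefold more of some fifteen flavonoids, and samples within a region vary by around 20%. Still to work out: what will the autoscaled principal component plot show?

The fourth region's six samples will separate clearly along PC1, while the other eighteen form one overlapping cloud. The fifteen flavonoids rise together, by far more than the 20% scatter, so they will dominate that axis. Autoscaling gives all 55 compounds equal variance, which puts PC1 at roughly a quarter of the total. PC2 will mostly show sample-to-sample variation.

Could instrument drift create or blur the split? The samples need under six hours of run time, plus blanks and calibrants, and drift over that span is typically around 5–15%. With chilled vials, an internal standard and shuffled order, it will add only slight scatter beside a threefold difference.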